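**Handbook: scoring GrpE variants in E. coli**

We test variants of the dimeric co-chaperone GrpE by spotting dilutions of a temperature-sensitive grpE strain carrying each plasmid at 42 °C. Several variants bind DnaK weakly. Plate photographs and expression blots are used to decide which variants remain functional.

Growth on these plates can reflect both proteins, because heat-inactivated GrpE may persist.

1. Retest every plasmid with chromosomal grpE repressed. Leftover protein can outcompete weak binders for DnaK despite equal expression, or conceal defects through mixed dimers.
2. Confirm depletion with a blot distinguishing the two products, since repression may be incomplete.
3. Compare hosts at 42 °C, so temperature cannot explain differences. Findings vary between labs, so check each variant.
4. Assign function from the depleted host, because the original plates cannot establish intrinsic defects, even at 42 °C.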